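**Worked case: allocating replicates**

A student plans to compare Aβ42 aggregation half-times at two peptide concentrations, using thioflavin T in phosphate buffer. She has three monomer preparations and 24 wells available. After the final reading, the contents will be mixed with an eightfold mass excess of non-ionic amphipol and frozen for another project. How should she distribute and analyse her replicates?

Replication helps only if the signal is sound, and a binding probe invites doubt when something might cover its target, since hidden sites read as missing material. Amphipol added to Aβ42 monomer can leave abundant fibrils almost dark, possibly by coating them. They then read much like the fibril-free oligomers it traps from detergent, so claims of inhibition require imaging.

Such interference needs the polymer to be present during growth or measurement. Hers arrives after both, and cannot alter the recorded curves.

She can use the ordinary design: three wells per concentration for each preparation, with the remaining six as dye blanks. She should subtract the blanks, find when each curve reaches half its plateau, and average within preparations. The concentrations are then compared as three independent pairs.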